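Selective plates are meant to help yeast researchers recover gene-edited cells. When the editing plasmid repeats a promoter, however, the largest colonies are often unedited. They have probably recombined away the machinery that slows their neighbours, while keeping the selectable marker.

The wider point is that an engineered population can grow away from its design when abandoning that design pays.

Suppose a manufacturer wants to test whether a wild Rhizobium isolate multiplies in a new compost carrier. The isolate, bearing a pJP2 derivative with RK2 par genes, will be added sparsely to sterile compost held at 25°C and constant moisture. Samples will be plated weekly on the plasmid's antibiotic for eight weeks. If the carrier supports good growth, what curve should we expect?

The compost gives bacteria the opportunity that colony growth gives yeast, and the plasmid is what they can abandon. In this case the marker goes with it. The curve should rise and level off if the plasmid stays, but could flatten early or sag if plasmid-free cells take over. A good carrier might then be rejected.

Which curve appears depends on the isolate, because some wild Rhizobium strains readily lose this vector despite its par genes. Measure retention in the compost itself. At each sampling, plate without antibiotic as well, and patch at least 100 colonies onto antibiotic. Confirm by strain-specific PCR that sensitive colonies are the isolate, and include them in the growth curve before judging the carrier.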